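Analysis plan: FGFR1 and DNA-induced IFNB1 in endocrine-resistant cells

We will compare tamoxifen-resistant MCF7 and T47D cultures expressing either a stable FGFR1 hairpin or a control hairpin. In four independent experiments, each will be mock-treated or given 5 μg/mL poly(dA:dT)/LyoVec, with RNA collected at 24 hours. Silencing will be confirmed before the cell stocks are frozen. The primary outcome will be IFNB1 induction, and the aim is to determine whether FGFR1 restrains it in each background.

Interpretation will depend on FGFR1 depletion at harvest. Under this treatment, silenced FGFR1 mRNA returns fully in resistant MCF7 and partially in resistant T47D, without changing in control-hairpin cells. Neither the stock validation nor stimulated controls can therefore establish that knockdown held.

FGFR1 will be quantified in every RNA sample used for IFNB1. Within each line and treatment, we will calculate D as the knockdown ΔCt minus the control ΔCt, where ΔCt is FGFR1 Ct minus reference Ct. Residual expression is 2^(−D), so a D of 2 means one quarter remains and a D of 0 means no depletion.

If D shrinks after stimulation, we will blot FGFR1 across the 24 hours and include LyoVec alone, since recovery of the transcript does not establish timely recovery of protein. If protein returns, our first follow-up will be acute inhibition or knockout.

A clear IFNB1 increase will be reported alongside residual FGFR1. A null result with sustained depletion will be interpreted as usual. A null result or mere trend accompanied by rebound will be classified as inconclusive.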